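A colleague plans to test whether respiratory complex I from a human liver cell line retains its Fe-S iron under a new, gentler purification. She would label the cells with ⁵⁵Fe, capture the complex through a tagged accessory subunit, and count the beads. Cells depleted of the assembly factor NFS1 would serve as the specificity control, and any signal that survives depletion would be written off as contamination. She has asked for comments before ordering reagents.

Keep the NFS1 control, but add lysate counts, tag-only pull-downs and recovery blots, each with and without confirmed knockdown. Cells deprived of a core assembly factor build up iron. In human mitoribosome pull-downs, such depletion may increase counts despite real clusters, although findings vary among labs and the effect is not established for complex I. Her own samples should decide whether it matters here.

She should normalize lysate and bead counts to input protein. If bait counts drop while background and recovery hold, her original test stands, as stray iron can only add signal. If nothing changes, she needs independent evidence before judging the preparation.

If counts persist or grow while lysate iron or background climbs, writing off the signal could mean discarding a good purification. She should then deplete cluster-ligating subunits, such as NDUFS1 and NDUFV1, borrowing an approach that works for the mitoribosome. This may disrupt assembly, so it tests association with the complex as a whole. If counts fall toward background with similar lysate ⁵⁵Fe, she should accept the retained iron as specific.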